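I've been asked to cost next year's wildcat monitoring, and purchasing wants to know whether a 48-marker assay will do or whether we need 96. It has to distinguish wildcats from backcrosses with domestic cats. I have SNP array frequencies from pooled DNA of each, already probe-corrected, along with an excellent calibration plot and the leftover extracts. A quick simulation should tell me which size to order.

I could easily buy too few markers. Pools can exaggerate Fst despite excellent calibration, and holding some back won't expose that. First I need cats typed both singly and pooled, to see how much pooling raises panel Fst against one fixed comparator.

Then I'll move zeros to 0.025 and ones to 0.975, and redraw every pooled frequency f from Beta(kf, k(1 − f)), keeping the first value nearer the other population's. I'll lower k from 200 until Fst loses at least that excess. It's only a simulation-tested precaution, but I'll size the order from those runs.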